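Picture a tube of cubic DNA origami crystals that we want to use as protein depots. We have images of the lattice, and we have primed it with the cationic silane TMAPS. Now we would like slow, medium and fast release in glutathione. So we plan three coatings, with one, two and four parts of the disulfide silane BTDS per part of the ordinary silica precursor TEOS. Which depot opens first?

Quite possibly none of them opens. You have set up a race, and TEOS seems to win it, building a network with no disulfides before the bulky BTDS contributes much. Cut every disulfide afterward, and that network can still hold your crystal together.

So take TEOS out completely, and give the slow silane a large dose. Start with 40 microliters of crystals at 30 nanomolar monomers, shaken for half an hour at four degrees Celsius with 0.75 microliters of TMAPS diluted one to nine in methanol. Add about 1.9 microliters of neat BTDS. Bring the tube to room temperature in steps over some eight hours, then shake overnight. If that does not protect your lattice, go higher and longer.

Now, the race is an inference from slim evidence, and not every lab sees the same behavior. Check your own coatings, including any blend. Treat half with glutathione, wash, remove magnesium from both halves, and look in the electron microscope. You want only the treated half to fall apart.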